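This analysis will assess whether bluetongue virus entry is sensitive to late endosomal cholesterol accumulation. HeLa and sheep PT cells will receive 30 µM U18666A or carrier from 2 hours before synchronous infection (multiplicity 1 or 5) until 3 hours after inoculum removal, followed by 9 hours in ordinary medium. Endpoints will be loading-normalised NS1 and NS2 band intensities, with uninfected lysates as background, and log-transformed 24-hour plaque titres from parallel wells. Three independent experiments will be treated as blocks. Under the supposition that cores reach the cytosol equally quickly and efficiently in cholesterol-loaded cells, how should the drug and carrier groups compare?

If cores arrive equally quickly and efficiently, both groups start transcription together. I estimate that roughly 63% of cells are infected at multiplicity 1 and 99% at multiplicity 5, provided the titre applies to each line. Any drug effect would then have to arise after entry.

My main question is whether U18666A could suppress replication or cell health enough to mimic an entry block. A dose of 30 µM is well above the low micromolar levels that trap cholesterol, and a lipophilic amine will not wash out instantly. Still, exposure lasts only about six hours, followed by nine drug-free hours before lysis and about 21 before titration. Bluetongue cores carry their own transcription machinery, and replication takes place in protein-based cytoplasmic inclusions, without the sterol-dependent replication membranes that many positive-strand viruses need. Halving NS1 and NS2 would require something like a substantial, sustained loss of translation, which seems unlikely after this pulse. Egress does involve membranes, so titres are somewhat more exposed, but even a 30% loss is only 0.15 log, within ordinary plaque assay scatter.

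I also wonder whether the endpoints saturate or include extra cycles. Multiplicity 5 uses up nearly all available cells, but saturation would hide a difference and cannot create one. At multiplicity 1, a second round could contribute by 24 hours, yet recruiting all remaining cells raises the infected number only about 1.6-fold, or 0.2 log. Entry in that round should also be unaffected.

I therefore expect drug and carrier to be similar within each cell line and multiplicity. Normalised NS1 and NS2 ratios should be near one, and within-experiment differences in log titre near zero. Multiplicity 5 should generally give stronger bands, and HeLa and PT may differ in absolute yield, but neither should show a substantial, consistent drug effect.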